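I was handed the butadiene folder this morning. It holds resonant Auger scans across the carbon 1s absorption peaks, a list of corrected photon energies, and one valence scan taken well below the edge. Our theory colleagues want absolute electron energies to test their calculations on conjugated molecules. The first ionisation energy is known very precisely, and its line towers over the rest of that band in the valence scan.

Normally I would pin that line to its tabulated energy everywhere, but this assumes I can still find it on resonance. Motion in the core-excited state reshuffles vibrational intensity, and exciting equivalent carbons may bring in new modes. I could label an excited level as the origin and deliver kinetic energies a tenth of an eV or more too high. Leading edges can change too.

What I need is the steadiest envelope, however unimpressive it looks. I'll calibrate the direct scan on its origin, match resolutions, and lay each isolated participator band over its direct version at every photon energy, freeing height and offset. The least altered band with a measurable, recognisable peak wins.

I'll take BE_ref from that very peak in the direct scan, measure KE_ref in each resonant scan, and shift each axis by Δ = (hν − BE_ref) − KE_ref.

There is too little evidence to predict the winner. If Δ tracks absorption at fixed analyser settings, I'll reconsider. If nothing holds its shape, I'll ask for calibrant gas data.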